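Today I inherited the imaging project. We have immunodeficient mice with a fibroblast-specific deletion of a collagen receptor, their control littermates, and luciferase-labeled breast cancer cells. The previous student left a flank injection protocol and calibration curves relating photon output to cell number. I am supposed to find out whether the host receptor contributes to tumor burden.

Ordinarily I would image flank tumors alone, but better detection cannot reveal an effect that is absent there. One breast line can show a stromal gene's effect only in the mammary fat pad, yet show strain differences only subcutaneously. Neither location covers everything.

I will therefore randomize females of each genotype between both sites, matching age and dose. I will model log signal, allowing for repeated measurements, and test the genotype-by-site interaction. Because tissue absorbs light, I will calculate genotype ratios within sites. Any null goes into my notes as applying to that site alone.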